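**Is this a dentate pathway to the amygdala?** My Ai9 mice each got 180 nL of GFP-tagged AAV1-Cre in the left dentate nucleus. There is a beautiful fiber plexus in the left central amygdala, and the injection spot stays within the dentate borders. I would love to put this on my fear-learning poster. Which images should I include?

Image the entire left parabrachial nucleus before calling those fibers cerebellar. It projects heavily to the central amygdala, and virus can infect it despite a neat dentate spot, probably via the superior cerebellar peduncle. At matched settings, compare its nuclear GFP with your injection core and ventrolateral thalamus. As a rough test, nuclei rivaling the core suggest direct infection. Set aside mice with substantial infection or a dense amygdala plexus, itself a warning sign. On the poster, mark the pathway as unresolved until independent tracing supports it.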